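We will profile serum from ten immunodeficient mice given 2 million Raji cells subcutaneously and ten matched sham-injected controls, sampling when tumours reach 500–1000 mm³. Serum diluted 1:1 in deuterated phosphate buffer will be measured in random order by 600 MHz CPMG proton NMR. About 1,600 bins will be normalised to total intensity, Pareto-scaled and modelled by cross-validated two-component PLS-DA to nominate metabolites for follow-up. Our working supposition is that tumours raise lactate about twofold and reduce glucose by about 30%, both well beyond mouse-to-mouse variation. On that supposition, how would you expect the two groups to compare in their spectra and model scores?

With 1,600 bins and 20 mice, PLS-DA can separate even random labels, so the score plot alone carries little weight. Here, however, the supposed changes far exceed mouse-to-mouse variation and affect some of the strongest signals in serum, which Pareto scaling keeps influential. With only two components and cross-validation, chance variation is not a credible source of the expected separation.

Tumour-bearing mice should show a roughly doubled lactate doublet at 1.33 ppm and quartet at 4.11 ppm, with weaker glucose signals across 3.2–3.9 ppm and at the 5.23 ppm anomeric doublet. Total-intensity normalisation may shift the apparent fold changes somewhat, but the lactate gain and glucose loss partly offset each other in the total, and both directions should hold.

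The groups should separate clearly along the first component, with lactate and glucose loading in opposite directions and ranking among the highest VIP scores. The second component should mostly reflect within-group variation. Expect a high Q², well above that of permuted labels, and probably visible separation in unsupervised PCA too. The design should correctly nominate both metabolites.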